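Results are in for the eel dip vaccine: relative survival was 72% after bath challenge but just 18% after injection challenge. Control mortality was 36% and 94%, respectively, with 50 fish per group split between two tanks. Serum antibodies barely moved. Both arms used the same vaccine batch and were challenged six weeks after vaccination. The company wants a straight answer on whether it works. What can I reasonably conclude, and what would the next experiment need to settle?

You can tell the company that it protected eels against bath challenge in this trial, but the size of the benefit needs confirming. Your figures imply about 5 deaths against 18, giving a 95% interval for relative survival of roughly 30 to 90% before allowing for tank effects. Check that both tanks agree. Control mortality was also below the 60% conventionally expected.

The likeliest explanation is protection at the skin and gills, which injection bypasses and serum antibodies reflect poorly. However, the injection challenge was also much harsher, so the vaccine may simply give modest protection that heavy exposure overwhelms.

The next experiment must separate route from severity. Pilot the doses, then run both routes at about 35% and 70% control mortality, with at least three tanks of 25 fish per group. Protection at both bath doses but neither injection dose would support a barrier effect, whereas protection only at the lower doses would indicate limited potency and a reason to try a booster. Sample skin mucus and gills from spare fish for antibodies, since you haven't yet shown mucosal immunity.

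If fish are limited, run only the stronger bath challenge, as that best supports a product claim. Use cohabitation if the bath won't reach 60%.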